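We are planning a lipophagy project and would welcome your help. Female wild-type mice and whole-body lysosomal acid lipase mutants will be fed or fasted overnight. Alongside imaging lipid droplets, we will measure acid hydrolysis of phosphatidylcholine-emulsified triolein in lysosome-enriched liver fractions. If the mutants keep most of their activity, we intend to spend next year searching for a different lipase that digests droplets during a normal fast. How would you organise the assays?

Do not let similar totals launch that search. Complete knockouts can approach wild-type rates on phosphatidylcholine (PC) alone while most wild-type activity remains sensitive to the lysosomal acid lipase inhibitor Lalistat 2. How fasting affects this pattern needs checking, so apply the following plan to both feeding groups.

Prepare 300 µM labelled triolein in two ways, with 45 µM PC and with 45 µM of a 3:1 molar blend of PC and phosphatidylinositol. The negatively charged blend favours lysosomal acid lipase. Test every fraction on both, with vehicle or 20 µM Lalistat 2, allowing 50 µg of protein an hour at 37 °C and pH 4.5. Add a separate 20 µM orlistat condition on PC, and blot for lysosomal markers because mutant fractions enrich less well.

Wherever phosphatidylinositol increases the separation between genotypes, use those rates to interpret your images. If neither substrate separates them, recheck the genotyping and the emulsions.

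Decide on next year's search from how much Lalistat-resistant, orlistat-sensitive activity you find in the fasted wild types.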